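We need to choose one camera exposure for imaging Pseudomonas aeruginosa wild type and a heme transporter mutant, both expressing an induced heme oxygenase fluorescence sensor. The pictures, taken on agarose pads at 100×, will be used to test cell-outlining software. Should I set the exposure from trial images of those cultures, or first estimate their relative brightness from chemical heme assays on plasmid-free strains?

Your reporter acts on the substance it detects, so it may change the cells that carry it. Even uninduced, this sensor can reverse which genotype has more heme, possibly because a little oxygenase leaks out of an inactive promoter. That misleads anyone who takes the result for the effect of the deletion alone.

Your pictures, though, are for testing outlines. You need to know how bright these sensor-carrying cells are, and any disturbance of their heme is already included in that brightness. Plasmid-free measurements couldn't improve the choice.

Use trial images. Induce and mount both strains as you will for the real session, set the exposure so that the brightest cells stay below saturation, and confirm that the dimmer strain stands clear of background.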